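In milk treated with a cross-linking enzyme, the chromatographic peaks of whey proteins can grow, although the enzyme cannot make whey protein. Linked products probably leave the column at the same times, concealing a real loss of the unmodified proteins.

Plasmid DNA packaged in lipid particles poses a related difficulty. Under capillary electrophoresis conditions suited to mRNA, loose plasmid travels with the particles, and the lack of a separate peak suggests that all of it is packaged. In both cases, a position is taken for an identity.

**Exercise**

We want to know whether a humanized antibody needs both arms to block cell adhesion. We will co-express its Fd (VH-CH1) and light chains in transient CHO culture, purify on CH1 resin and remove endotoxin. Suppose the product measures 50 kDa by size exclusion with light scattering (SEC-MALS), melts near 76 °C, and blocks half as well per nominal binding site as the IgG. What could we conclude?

**Solution**

The dose rests on properties that different assemblies of the same parts could share. Such assemblies get counted together, inflating the amount of the intended one. Here the 50 kDa peak corresponds to the whey or particle peak, and its possible hidden occupant is an Fd–Fd pair. If that supplies protein without binding sites, the Fab will look weak, and we could wrongly credit the difference to the IgG's second arm.

No conclusion about valency is yet justified. Certain humanized heavy chains evade retention by the chaperone BiP and are secreted as disulfide-linked homodimers despite light-chain co-transfection. Capture, SEC-MALS, gels and melting can all look normal. Identify the pairs by non-reduced intact LC-MS. If only Fab and Fd dimer occur, measure the calibrated molar Fd:light ratio, R, after reduction; the dimer fraction is (R−1)/(R+1). Remake affected material with more light-chain plasmid, confirm its mass and binding, and repeat the adhesion comparison.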